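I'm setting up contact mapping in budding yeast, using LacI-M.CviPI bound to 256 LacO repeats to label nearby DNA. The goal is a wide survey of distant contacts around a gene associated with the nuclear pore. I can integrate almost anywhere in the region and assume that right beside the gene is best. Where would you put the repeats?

Put them about 6–9 kb from the nearest pore attachment, which you can locate by checking Mlp1 peaks on both sides of the proposed insertion. Going right beside the gene may leave you within about 3 kb of an attachment, where distant contacts are several-fold to over tenfold fewer even though local labelling looks normal. The offset gives a longer but less specific list, including many pore-associated regions seen from unrelated viewpoints. Don't call these the gene's partners. Record them as contacts of the site where you put the repeats.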